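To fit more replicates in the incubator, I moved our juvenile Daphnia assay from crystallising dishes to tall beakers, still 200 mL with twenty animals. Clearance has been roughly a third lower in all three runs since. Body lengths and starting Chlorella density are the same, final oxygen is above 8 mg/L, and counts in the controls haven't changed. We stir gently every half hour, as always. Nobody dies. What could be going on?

My best bet is the shape itself. At the same volume, a deeper, narrower column lowers clearance, probably because Daphnia spend longer climbing against gravity, rest more and meet less food. Oxygen and controls wouldn't show it.

They may also be bunching. Daphnia gather at the top or bottom in response to light, so a narrow beaker packs them together, where they interfere with each other and refilter depleted water. They can regroup within minutes of stirring. Dim, diffuse light or darkness should help with that.

The other candidate is the fuller incubator, since extra vessels can change shading and airflow. Measure the water temperature in central and edge beakers, although it would take several degrees to explain a third. If it differs, leave gaps and randomise positions.

To separate these, split one cohort between dishes and beakers, interspersed on a full shelf, with half of each in darkness. Use three or four replicates plus matching controls, and note where the lit animals sit just before stirring. If beakers stay low in both, blame the shape itself. If darkness closes the gap, keep the beakers and run dark. If dishes are now low too, look at the incubator, then the cultures.

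Should shape be the problem, go back to dishes and stack them on a rack or rigid sheets with spacers, which recovers most of the space. Any replacement should match their ratio of water depth to diameter. Keep these three runs separate from your earlier data rather than applying a correction factor.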